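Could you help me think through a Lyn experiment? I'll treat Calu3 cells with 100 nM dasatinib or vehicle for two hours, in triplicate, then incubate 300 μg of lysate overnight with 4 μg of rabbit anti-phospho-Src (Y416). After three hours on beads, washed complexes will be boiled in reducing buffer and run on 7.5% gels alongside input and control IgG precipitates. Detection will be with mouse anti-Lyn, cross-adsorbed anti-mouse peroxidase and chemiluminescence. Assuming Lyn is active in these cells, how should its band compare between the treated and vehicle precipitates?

The Y416 antibody recognises the conserved activation loop of Src family kinases, including phospho-Y397 of Lyn, so your Lyn blot will report activated Lyn. Dasatinib inhibits Lyn at around nanomolar concentrations or below. Even allowing for ATP competition and serum binding, 100 nM should suppress autophosphorylation, and phosphatases turn over this site in minutes, well within your two hours.

Could the capture saturate and hide a decrease? Your 4 μg of IgG is about 27 pmol, or roughly 50 pmol of binding sites. If Src family kinases make up roughly 0.01 to 0.1% of the lysate, you have 30 to 300 ng, or 0.5 to 5 pmol, only part of it phosphorylated. The antibody should be in comfortable excess, so competition among family members is unlikely to flatten the difference.

The closer concern is heavy chain. Reduction releases about 2.7 μg of it near 50 to 55 kDa, against perhaps a few to tens of nanograms of Lyn at 53 and 56 kDa. With that hundredfold to thousandfold excess, an ordinary cross-reacting secondary could obscure the result. However, you are precipitating with rabbit antibody and detecting with mouse antibody and a cross-adsorbed secondary, which should leave little signal provided the adsorption includes rabbit IgG. The bulk protein may slightly distort the bands, but equally in both conditions. An equal amount of control rabbit IgG will reveal residual heavy-chain signal and Lyn sticking nonspecifically to antibody or beads.

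You should see a clear Lyn band, probably a 53/56 kDa doublet, in the vehicle precipitate and a much weaker or absent one after dasatinib. Input Lyn should be about equal, and the control IgG lanes should be nearly blank. With the usual cold lysis buffer containing phosphatase inhibitors and EDTA to preserve phosphorylation overnight, that pattern indicates reduced Lyn activation-loop phosphorylation.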